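A separation misleads when the property that decides what is kept also distinguishes the things being measured.

Marine biologists collect microbes by passing seawater through a 0.2 µm filter. The smallest cells slip through and are poured away, so the catch contains fewer cells than the water did, and understates the share of tiny species.

Geneticists estimating adaptation often exclude very common variants. Without recombination, these can include mildly harmful mutations dragged upward by beneficial neighbours. Excluding them erases the evidence of this hitchhiking, so too much change is credited to adaptation.

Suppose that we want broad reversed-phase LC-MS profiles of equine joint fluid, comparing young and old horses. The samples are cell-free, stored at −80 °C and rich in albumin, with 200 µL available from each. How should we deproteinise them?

Deproteinising also sorts, and whatever associates with the rejected fraction will be undercounted. Like the filtrate and the excluded variants, an albumin pellet may hold a distinctive class, here hydrophobic metabolites, whose age differences we could miss.

In serum and plasma, 1% (v/v) formic acid before acetonitrile raises signal in both polarities and improves mainly positive-mode reproducibility, possibly by freeing bound molecules. Lower doses fall short, and acidifying finished extracts fails. Joint fluid needs its own test. Vortex five 50 µL pool aliquots with 5.6 µL of 10% acid and five with water, then add 220 µL of cold acetonitrile, chill and spin. Adopt the acid if peaks strengthen, replicates tighten and priority analytes are preserved.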